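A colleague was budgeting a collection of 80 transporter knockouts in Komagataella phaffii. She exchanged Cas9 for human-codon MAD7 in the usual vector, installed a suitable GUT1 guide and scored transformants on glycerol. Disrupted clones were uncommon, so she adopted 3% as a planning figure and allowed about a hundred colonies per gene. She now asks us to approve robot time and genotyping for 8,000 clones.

The arithmetic is sound, but it prices a vector that can probably be much improved. Her construct retains Cas9's SV40 nuclear localization signal. With human-codon MAD7, using the host's Set7 signal instead can increase disruption by an order of magnitude.

Before booking the robot, she should put each signal, as one C-terminal copy, on several coding sequences. Keeping the guide and promoter constant, she should score 40–70 random transformants from each and record colony yields. Signal and gene need joint selection because they interact. Merely buying a host-optimized gene risks fewer colonies and no knockouts.

She should then measure the best construct at several transporters, with at least two guides apiece. Evidence for Set7 is limited, and GUT1 may flatter the vector. Those frequencies belong in the budget formula, n = ln(0.05)/ln(1−p), which gives a 95% chance of one or more hits. If sequence-confirmed frameshifts reached p = 0.3, she would need nine colonies per gene instead of 99. She should also allow for failed targets, and prefer Cas9 if licensing and sites allow.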